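A rule tuned on one kind of case predicts that every other kind will resemble it. I've been reading about gene vectors with the BaEV envelope. Their titre on ordinary cells mostly reflects the better of two receptors, so it greatly overstates delivery to human cells carrying only the other.

The error runs the opposite way with KRAS vectors in newborn mice. Doses judged low for widespread gene delivery yield dozens of vascular lesions, since rare initiating events suffice and young vessels are possibly more vulnerable. Each needs calibrating on its real target.

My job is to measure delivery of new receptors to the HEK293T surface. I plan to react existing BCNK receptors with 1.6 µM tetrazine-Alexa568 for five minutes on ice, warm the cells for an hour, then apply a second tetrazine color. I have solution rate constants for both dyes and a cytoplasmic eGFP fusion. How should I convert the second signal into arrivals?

Those constants are my ordinary-cell titre. Trusting them, I'd assume that the first dye had used up most old receptors, and would count leftovers as newcomers.

Cell-surface labeling can stall to a slow rise after a minute or two, with roughly 80% still unreacted. That varies among labs, so I need my own figure. Forcing completion is unpromising, because time and heat add little and more dye can be harmful.

I'll measure each dye's labeled fraction separately against membrane eGFP, calibrating brightness and dividing eGFP numbers by 0.8. I'll also apply the second color immediately after the first, to see how much signal old receptors supply. Since old receptors also leave during the hour, I'll scale that baseline by the share of first dye still at the surface, and count only the excess, corrected for the second dye's measured yield, as arrivals that remain there.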